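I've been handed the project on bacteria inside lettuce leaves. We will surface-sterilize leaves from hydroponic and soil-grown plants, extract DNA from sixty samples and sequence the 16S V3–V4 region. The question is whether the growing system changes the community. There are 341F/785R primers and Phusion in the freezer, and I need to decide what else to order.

These extracts will be full of plastid DNA. In grapevine crown galls, our freezer primers give almost nothing but host reads, and a reverse primer with one 3′-terminal chloroplast mismatch nearly abolishes the chloroplast share. I should expect similar swamping in lettuce, but that remedy isn't established here.

First I'll align against lettuce organelle rRNA genes and pick a primer ending on a conserved bacterial base that chloroplast lacks. Mitochondria will probably keep amplifying, as they do in grapevine. I'll also check SILVA coverage, since Cyanobacteria and parts of a few other phyla are likely to drop out.

Phusion can chew off that final base, so I want one phosphorothioate bond between the last two. This blocks editing on other templates, though the gain for chloroplast is unproven. Why the grapevine primer works in a proofreading mix, apparently unprotected, is unresolved.

Results aren't consistent across labs. I'll sequence three extracts and a blank with each pair, changing nothing else, and count bacteria and each organelle separately. If chloroplast all but disappears, I'll switch and plan depth around my poorest bacterial yield.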